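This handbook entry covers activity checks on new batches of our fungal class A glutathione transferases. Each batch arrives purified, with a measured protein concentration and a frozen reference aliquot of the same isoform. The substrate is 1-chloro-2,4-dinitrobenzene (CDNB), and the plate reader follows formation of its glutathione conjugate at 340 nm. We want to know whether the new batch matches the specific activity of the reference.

Wells lacking glutathione (GSH) need scoring as a separate assay when these enzymes are screened on 4-methylumbelliferyl acetate. They can cleave that ester unaided, and GSH suppresses the reaction in some isoforms. Here the measured product is a GSH conjugate, which cannot form without GSH. Use the standard assay, and treat GSH-free wells as true negative controls.

1. Bring 100 mM potassium phosphate, pH 6.5, to 25 °C. This pH keeps spontaneous conjugation slow.

2. Prepare fresh GSH for a final concentration of 1 mM in 200 µL reactions, because stored solutions oxidize.

3. Add several dilutions of the new batch and the reference in triplicate. Sharing a plate removes day-to-day variation from the comparison.

4. Include enzyme-free blanks containing both substrates to measure the chemical reaction. Also include enzyme wells without GSH, which should stay flat. Drift in those wells suggests precipitation or carried-over GSH.

5. Start with CDNB at a final concentration of 1 mM, keeping ethanol equal and below 5% so that solvent does not skew the rates. Wear gloves, because CDNB sensitizes skin.

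6. Read at 340 nm for five minutes. Fit the initial linear portion and subtract the enzyme-free slope to isolate the catalyzed rate.

7. Divide the corrected absorbance change per minute by 9.6 mM⁻¹ cm⁻¹ and by the path length in centimeters. Multiply by the volume in milliliters and divide by the milligrams of protein to obtain µmol per minute per milligram.

8. Compare batches using only dilutions where rate is proportional to protein, since overly fast reactions underestimate activity. A batch that repeatedly falls below the reference has lower conjugating activity and should be reported that way.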